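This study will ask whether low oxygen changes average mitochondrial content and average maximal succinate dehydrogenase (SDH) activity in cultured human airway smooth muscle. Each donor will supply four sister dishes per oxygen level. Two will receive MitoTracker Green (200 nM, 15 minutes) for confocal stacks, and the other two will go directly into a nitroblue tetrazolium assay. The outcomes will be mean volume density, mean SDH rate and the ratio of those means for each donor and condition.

The analysis will use both measurements as collected. This MitoTracker Green loading lowers maximal SDH activity in airway smooth muscle cells despite washing and an artificial electron carrier, so studies needing both values from one cell should use matrix-targeted GFP throughout. Here, the dishes supplying activity never undergo loading, and the outcomes require only population means.

Stacks taken in 0.5 µm slices will be deconvolved and thresholded. Volume density will be mitochondrial volume divided by cell volume, with the same dye used at both oxygen levels.

In the assay dishes, calibrated optical density (OD) at 570 nm will be recorded outside the nucleus every 15 seconds, alongside a succinate-free control. The linear period, approximately the first eight minutes, will give the rate in M/min as (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length). A fixed optical slice thickness in centimetres will serve as nominal path length.

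We will divide mean rate by mean volume density for each donor and condition, then compare oxygen levels within donors.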